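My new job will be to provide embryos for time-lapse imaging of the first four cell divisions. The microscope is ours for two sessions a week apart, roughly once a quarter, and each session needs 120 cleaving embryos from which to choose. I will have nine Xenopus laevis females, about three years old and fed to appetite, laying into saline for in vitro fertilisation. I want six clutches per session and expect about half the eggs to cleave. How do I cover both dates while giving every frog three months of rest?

If I allow one clutch per frog, I need twelve frogs and am three short. That restriction is unnecessary, because a rested female produces about the same number of eggs when induced again seven days later. Clutches vary enough to hide a slight loss, but I can expect nearly twice the eggs per cycle.

First, I need ethical approval. The frog has one more procedure, and her corticosterone climbs higher after the second ovulation, although it settles before the following cycle.

For session one, I will give six females 500 U hCG. With half the eggs cleaving, I need to inseminate 240. Seven days after those injections, I will repeat the dose in the same six and also induce the three rested females. All nine then get three months off.

Session two needs a different sum. The fraction cleaving in second clutches averages around two-thirds of the earlier value, so my half becomes a third and I should inseminate 360 eggs. I will take them from several females, look for furrows early and fertilise more if there are too few. For filming the very first division, I will have to mount spares before I know which will cleave. I have no proof that these steps will recover the numbers, but they address poor cleavage whatever lies behind it.

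I should not assume that the second injection harms the eggs, since a different day, different sperm or plain luck could produce that gap. The three rested females are my check. I will keep every clutch separate, use the same sperm on all of them and compare egg counts and cleavage over several rounds. Effects on later development are unknown, so I will label each movie by clutch.

If the groups match, I will drop the extra eggs. If repeats are consistently worse, I will use my measured ratio. I am booking the same six frogs for both dates, with 360 of their eggs for the second.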